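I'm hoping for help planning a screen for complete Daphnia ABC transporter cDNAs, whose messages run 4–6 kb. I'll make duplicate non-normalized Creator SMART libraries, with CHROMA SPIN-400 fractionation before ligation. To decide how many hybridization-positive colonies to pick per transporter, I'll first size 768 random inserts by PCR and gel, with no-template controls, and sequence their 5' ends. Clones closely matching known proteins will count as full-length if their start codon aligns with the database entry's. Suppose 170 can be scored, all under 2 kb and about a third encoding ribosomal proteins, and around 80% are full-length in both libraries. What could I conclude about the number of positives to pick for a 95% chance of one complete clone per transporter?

If each positive has probability p of being complete, the number required is ln(0.05)/ln(1 − p). Using 80% gives two colonies, but only if the scored clones represent transporter clones.

They differ in the property that matters most, which is length. A 4–6 kb message is more likely to be broken or incompletely reverse-transcribed, and template switching can still tag truncated products. PCR, ligation and transformation then favour shorter molecules. CHROMA SPIN-400 removes mainly fragments of a few hundred bases, so it does little to protect a 5 kb cDNA from competition with 1 kb fragments. Even a fall to 50% would raise the requirement to five colonies, and a much larger fall is likely. Excluding ribosomal proteins would not fix the estimate, since every scored clone is under 2 kb, and the libraries agree because they share the same bias.

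These data therefore cannot set the number to pick, and two positives per transporter would probably yield only partial, 3'-end clones. For illustration, a complete fraction of 10% requires 29 positives and 1% requires about 300, while some transporters may have no complete clone in either library. The practical course is to screen with probes near the 5' end, size the positives by restriction digest, and sequence both ends of the longest to measure completeness directly. If inserts of 4–6 kb are absent, the better route is a library gel-selected above about 4 kb, or 5' RACE followed by long-range RT-PCR.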